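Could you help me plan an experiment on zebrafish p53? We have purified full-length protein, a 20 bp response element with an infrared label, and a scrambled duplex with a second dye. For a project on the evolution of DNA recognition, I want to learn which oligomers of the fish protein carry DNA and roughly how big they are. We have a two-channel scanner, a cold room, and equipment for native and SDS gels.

Fix the binding reaction lightly with glutaraldehyde and run it on a cold SDS gel, using the first gel to check that the fish protein retains DNA. With purified human and mouse p53, short duplexes migrate with one, two and three tetramers under these conditions, although glutaraldehyde reacts poorly with duplex DNA. Assuming that detergent releases everything would cost you a gel showing both apparent size and retained DNA. Native mobility is harder to assign because it also depends on charge and shape.

Zebrafish p53 lies outside the established cases, so include the controls from the start.

1. Combine up to 2.5 µg protein with up to 250 ng response element in 50 µl.
2. Prepare three more tubes containing probe alone, fish p53 alone, and a non-binding protein with probe.
3. Hold all four on ice for 5 minutes, then at 25°C for 15 minutes.
4. Add 5 µl fresh 0.25% glutaraldehyde to each, giving roughly 0.025%, and leave for 20 minutes at 25°C.
5. Add SDS sample buffer without heating. Keep the interval before loading the same for every tube.
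6. Run a 4–12% MOPS SDS gel at 4°C and 150 V for about 3.5 hours.
7. Scan the dye, stain for protein, and align the images.

Look at the stain first, and adjust the fixation if oligomers are missing. Once they are present, judge binding from the dye, since fixed protein can form large species without DNA.

If the oligomers carry no more dye than the controls, move to a native gel shift, because the probe either escaped or never bound. If they carry more, you have shown retention, though not what holds the DNA. In that case, adopt the method and compete your two differently labelled duplexes to judge specificity at each band.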